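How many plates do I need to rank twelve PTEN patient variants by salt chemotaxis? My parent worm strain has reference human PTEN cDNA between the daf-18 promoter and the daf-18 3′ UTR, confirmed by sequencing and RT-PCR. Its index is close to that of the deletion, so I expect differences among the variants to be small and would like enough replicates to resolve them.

More plates will not help, because your reference has no rescue for variants to lose. In that configuration, PTEN can be transcribed yet act null, although one copy of the gene can do the job. Rebuild as daf-18 promoter, GFP::T2A, PTEN and unc-54 3′ UTR, leaving the selection cassette downstream. Copy everything, since the decisive feature is unknown and the evidence covers just this gene. Confirm that the new reference beats a same-day null by well over the plate variation. Then make your variants in that identical layout, including G129E as an inactive control.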